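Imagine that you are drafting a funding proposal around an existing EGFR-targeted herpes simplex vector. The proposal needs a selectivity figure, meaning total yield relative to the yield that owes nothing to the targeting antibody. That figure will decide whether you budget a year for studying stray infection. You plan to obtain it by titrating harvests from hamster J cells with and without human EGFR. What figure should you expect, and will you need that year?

Block both cell lines before you commit to a figure or a budget. If you simply divide one line's yield by the other's, expect something around a hundredfold. That is the gain from adding human EGFR. But cetuximab takes the parental yield down to background, so your denominator contains specific infection, probably through the hamster's own EGFR. Expect selectivity, as you have defined it, to be better than that ratio suggests.

So give each line untreated wells, cetuximab wells and isotype wells. Keep either antibody at 83 µg/mL for an hour before exposure, the ninety minutes of exposure, and the following 24 hours. You are looking for a parental drop that occurs with cetuximab alone.

Can blocked engineered cells now be your denominator? Only if extra blocker makes no further difference and the remainder approaches that of a vector carrying an irrelevant antibody. A leaky block could mislead you more than the parental cells would have.

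Once those checks pass, quote unblocked over blocked as a yield ratio, and budget according to the infection that survives the block.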